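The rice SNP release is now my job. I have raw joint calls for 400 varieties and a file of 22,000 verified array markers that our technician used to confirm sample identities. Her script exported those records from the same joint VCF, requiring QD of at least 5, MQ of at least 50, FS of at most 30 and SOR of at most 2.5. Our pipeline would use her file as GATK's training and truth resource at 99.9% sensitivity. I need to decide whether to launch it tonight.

Annotations at a marker arise from the reads aligned there, while its verified status comes from a separate assay on a chip. The two can disagree, for instance when a real SNP lies in a region where short reads map ambiguously. Had I been given the manufacturer's full list, I would need to screen it against our calls. Otherwise, badly measured markers would shape the model, and the tranche would loosen its threshold to hold on to them.

Her export settles that question for me. It used the VCF I am about to recalibrate, and each of its conditions is stricter than the usual exclusions of QD < 2, MQ < 40, FS > 60 and SOR > 3. Although she made the file for another purpose, every site in it is both verified and well called here.

I will therefore use it unchanged for training and truth, with a prior of 13. The complete raw callset goes in as input, the sensitivity stays at 99.9%, and the job can start tonight.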